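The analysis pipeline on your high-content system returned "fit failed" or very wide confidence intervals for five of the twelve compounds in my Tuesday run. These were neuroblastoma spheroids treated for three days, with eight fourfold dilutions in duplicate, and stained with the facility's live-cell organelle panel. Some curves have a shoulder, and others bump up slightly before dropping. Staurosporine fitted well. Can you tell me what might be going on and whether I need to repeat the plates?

You probably don't need to repeat everything, and I would reanalyze the existing images first. Most likely, the pipeline is fitting a single sigmoid to responses that have more than one phase. The good staurosporine fit argues against a general staining or imaging failure, at least on its plate.

These are the causes I would consider, in order:

- The dyes may be reporting arrest or stress before death. Slower growth at low doses and killing at higher ones can give a shoulder, while lysosomal expansion or mitochondrial changes can give a bump. Look for intact but smaller or brighter spheroids at those doses. If you find them, fit spheroid area or dead-cell fraction, if available, and report the organelle response separately.
- The measurement may be following shape. Compaction can raise mean intensity, and fragments can confuse segmentation. Check the masks and compare integrated intensity with the mean. If the bump disappears, use the corrected measurement. If the panel includes LysoTracker Deep Red, its total should fall with viable mass even when arrest lifts the mean slightly, because it marks the living outer layers. That may not hold for your cells or for drugs acting on lysosomes, so check against ATP before calling it viability.
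- The curves may be too sparsely sampled. Fourfold steps can leave only one point on the slope, and a missing plateau makes the EC50 poorly defined. Fix the top to vehicle where appropriate, but constrain the bottom only if the compound reaches complete killing.
- Individual wells may be misleading. With duplicates, one lost or out-of-focus spheroid can break a fit. Exclude wells only for visible technical faults.

The quickest check is to plot both replicates for each channel beside spheroid area, then open the images at the odd doses. A bump in both replicates suggests a systematic effect, while one in a single well suggests noise. I would avoid a biphasic model here, because eight concentrations can barely support its extra parameters.

Repeat only the compounds that remain unresolved, using ten to twelve twofold dilutions around the transition, in triplicate, and extending upward if there was no plateau. Adding a 3D ATP assay after imaging gives you an independent viability curve from the same wells. If you only need a rough ranking, reporting the two concentrations that bracket a 50% effect may be enough.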